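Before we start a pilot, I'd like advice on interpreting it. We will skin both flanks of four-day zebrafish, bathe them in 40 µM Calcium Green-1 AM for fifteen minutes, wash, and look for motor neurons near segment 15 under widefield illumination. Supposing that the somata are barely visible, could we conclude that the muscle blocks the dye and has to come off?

You would be judging a distant destination soon after supplying the entrance. Whenever material has to travel and accumulate, an early look can make a slow route seem closed.

In your fish, the dye probably enters motor axons in the muscle and has to build up in somata back in the cord. Faint cells at fifteen minutes could just mean too little time, so the conclusion wouldn't follow. Acting on it might destroy the very axons that feed the cells, and expose interneurons to dye. Any gain in brightness could then look like success while costing you confidence in cell identity.

At this age, motor neurons do load with the muscle in place. Keep your skin-only preparation and 40 µM bath, but allow a full hour under a light-tight cover before washing. Most local motor neurons should appear, with little sensory labeling, though that expectation leans on modest evidence from a different indicator. If they remain dim, check that the skin is really off and repeat the hour with fresh dye.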